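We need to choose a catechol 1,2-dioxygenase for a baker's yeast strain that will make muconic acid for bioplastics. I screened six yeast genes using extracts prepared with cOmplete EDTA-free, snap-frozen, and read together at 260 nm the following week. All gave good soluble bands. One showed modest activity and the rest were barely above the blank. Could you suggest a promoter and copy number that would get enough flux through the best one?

Your extracts met both cOmplete EDTA-free and liquid nitrogen, and either can wipe out most or all of this activity. The enzyme will meet neither inside your production strain, so you may be about to amplify an inferior gene. These hazards are established for only one yeast enzyme, so check them as you rerank.

Grow all six again, and lyse each fresh pellet in two cold portions at pH 7.5, one with cocktail and one without. Omit EDTA and skip the freezer. Promptly measure slopes at 260 nm using 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C, alongside active and empty-vector controls. Also spike some untreated extract with cocktail, reproducing the earlier dose and contact time. A rate that rises on omission and drops on spiking identifies interference.

Rank the genes by their background-subtracted, cocktail-free rates, allowing for expression level. Put the best two under a strong constitutive promoter at single copy, and add copies if catechol accumulates in culture.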